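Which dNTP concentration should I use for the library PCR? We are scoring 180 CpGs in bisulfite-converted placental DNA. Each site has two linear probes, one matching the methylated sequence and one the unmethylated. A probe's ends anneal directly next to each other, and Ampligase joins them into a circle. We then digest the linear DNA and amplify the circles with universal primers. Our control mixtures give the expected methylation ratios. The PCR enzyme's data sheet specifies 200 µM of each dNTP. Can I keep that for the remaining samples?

Yes, keep 200 µM of each.

There is a similar assay in which dNTP concentration needs special care. When Stoffel fragment must fill about 100 nucleotides between the probe arms on converted DNA before Ampligase closes the circle, more dNTP can mean fewer inserts, because correct circles compete with empty and chimeric ones. There you would start at 5–50 nM for 16 hours near 50 °C and compare insert fraction and target coverage. Results differ between labs, so anyone running that assay should check with their own titration.

Your probe ends sit directly next to each other, however. Ligation alone makes the circle, so you have no gap filling to tune. Your polymerase only amplifies finished circles, and nanomolar dNTPs would leave it without enough material to build a library.

Set up the PCR according to the data sheet, using the fewest cycles that give sufficient product. Include a no-ligase control and your methylation mixtures in each batch, confirm the product size, and carry on with the remaining samples.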